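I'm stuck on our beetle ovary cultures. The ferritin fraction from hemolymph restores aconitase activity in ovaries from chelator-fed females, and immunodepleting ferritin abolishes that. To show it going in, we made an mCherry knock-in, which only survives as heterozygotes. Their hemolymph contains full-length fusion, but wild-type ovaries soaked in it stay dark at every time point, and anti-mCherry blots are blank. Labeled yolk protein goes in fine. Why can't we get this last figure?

Ferritin may be entering undetected. A cage holds thousands of iron atoms but, in heterozygotes, probably few tags, so ample iron could arrive with little mCherry. The other strong possibility is that mCherry disrupts assembly or receptor binding, given the homozygous lethality.

Build the figure on your rescue and immunodepletion, checking that iron-free ferritin and matched free iron don't reproduce the rescue. That supports iron supply without proving entry, since ferritin could release iron outside the cells.

To test entry, use purified wild-type ferritin, lightly labeled with a far-red dye. Confirm that it still rescues, then image washed, iron-starved ovaries with and without lysosomal protease inhibitors, in case rapid degradation hides uptake. Internal puncta would point to the fusion as your problem.

If ovaries recover but stay dark, entry remains possible. Load ferritin with iron-57 and measure transfer by ICP-MS, with and without the impermeant ferrous chelator BPS. Transfer blocked by BPS supports release at the surface.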